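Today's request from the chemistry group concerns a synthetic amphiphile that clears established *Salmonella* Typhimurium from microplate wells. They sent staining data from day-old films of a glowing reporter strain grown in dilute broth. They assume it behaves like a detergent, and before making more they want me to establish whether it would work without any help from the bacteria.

Lost stain suggests direct action only if the cells were really inactive. Preservative-strength sodium azide won't ensure that, so I expect to need roughly 6% (w/v) for two hours. Since that dose is thinly supported, I'll titrate 0.5–10%, tracking luminescence every 15 minutes for sustained background. I'll then test amphiphile against vehicle with azide maintained or washed out, confirming that azide alone spares biomass. Clearing in both supports the chemists, whereas clearing only after washout implicates active cells. Azide is potentially lethal, so I'll use the hood and exclude acids.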